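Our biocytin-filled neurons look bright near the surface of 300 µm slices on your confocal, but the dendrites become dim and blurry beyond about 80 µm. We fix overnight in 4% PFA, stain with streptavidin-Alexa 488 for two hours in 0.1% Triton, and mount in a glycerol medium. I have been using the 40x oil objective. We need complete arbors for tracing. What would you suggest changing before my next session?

The likeliest cause is spherical aberration from imaging into glycerol with an oil objective, compounded by scattering. Switch to a glycerol objective with at least 300 µm working distance, if available, and adjust its collar at depth. Many 40x oil lenses can't reach that far.

Otherwise, clear through graded thiodiethanol to 97%, which matches oil. Test a spare slice because Alexa 488 can dim. Mount between two coverslips with a spacer so you can image both sides, and increase laser power with depth.

Your staining is probably too brief as well. Use 0.5% Triton and streptavidin at 1:500 for 48 hours at 4 °C. Existing slices can be restained. To check, flip one over: if formerly deep dendrites look sharp, optics contributed, while a middle that stays dim after clearing suggests poor penetration.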